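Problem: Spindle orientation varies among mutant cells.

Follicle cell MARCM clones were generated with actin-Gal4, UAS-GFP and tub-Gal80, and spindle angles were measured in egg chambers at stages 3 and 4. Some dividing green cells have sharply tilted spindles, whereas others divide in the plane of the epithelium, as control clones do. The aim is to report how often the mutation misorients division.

Count the green cells as mutant. With this driver, GFP becomes questionable from stage 6 onward, when it can appear despite Gal80 and make a strong defect seem partial. These chambers are at stages 3 and 4, so that concern does not apply and no second marker is needed.

Divide the number of misoriented green spindles by all green spindles measured, using the same angle criterion for control clones. Show both distributions, treat each female as a replicate, and report the mixture of tilted and normal divisions as the phenotype.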